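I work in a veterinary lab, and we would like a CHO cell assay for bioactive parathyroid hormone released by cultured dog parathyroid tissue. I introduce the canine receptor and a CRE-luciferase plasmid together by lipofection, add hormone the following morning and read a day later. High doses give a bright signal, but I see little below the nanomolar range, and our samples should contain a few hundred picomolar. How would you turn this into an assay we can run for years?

Keep your circuit for now and measure it in stably selected cells. Transient delivery can hide more than two orders of magnitude of sensitivity, probably because individual cells take up very unequal amounts of DNA. Changing plasmid doses leaves that inequality in place, and brightness at saturation tells you little about the low end.

1. Clone the constitutively expressed receptor into a Sleeping Beauty transposon with blasticidin resistance. Preferably, put the reporter in a second with puromycin resistance.
2. Transfect 600,000 cells for 16 hours with 500 ng receptor plasmid, 2,000 ng reporter plasmid, 250 ng transposase plasmid and 12 µg polyethyleneimine. These are HEK-293T conditions, so check delivery in CHO.
3. Select for about ten days, starting from 5 µg/mL blasticidin and, if you used that marker, 2.5 µg/mL puromycin. Adjust so that untransfected cells all die.
4. Treat the pool with vehicle and 1 pM to 10 µM hormone in triplicate for about 24 hours, first transfecting the reporter if it is not integrated. Include transiently co-transfected and receptor-free cells with the same reporter, medium and timing.
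5. Fit Y = Bottom + (Top − Bottom)/(1 + (EC50/c)^h), where c is hormone concentration and h is the Hill slope. Make sure both plateaus are present, and compare log EC50 between independent experiments.
6. Check that your sample range gives graded signals above the vehicle mean plus three standard deviations. With h = 1, a concentration one tenth of the EC50 yields just 9% of the range.
7. Since you want a permanent line, sort single cells and screen a few dozen clones. Build an amplifier only if these remain inadequate.
8. Validate the chosen clone with a receptor antagonist, in your tissue culture medium and over successive passages.

The evidence for a very large gain comes from one receptor in one cell line. Your side-by-side curves will show how much applies to yours.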